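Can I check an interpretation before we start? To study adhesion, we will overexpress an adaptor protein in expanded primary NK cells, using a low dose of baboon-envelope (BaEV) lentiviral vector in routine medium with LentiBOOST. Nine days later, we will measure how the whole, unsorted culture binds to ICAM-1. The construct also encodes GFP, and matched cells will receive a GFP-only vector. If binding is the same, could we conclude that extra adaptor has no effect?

Vector exposure might itself change adhesion, but your GFP-only control accounts for that.

The weakness is that you will average over a population after a delivery step run under default physical conditions. If those conditions allow few particles to enter, untouched cells dominate the measurement, and failure to deliver looks just like failure to act.

Here a low dose is being applied in medium of about 0.8 centipoise (cP), which is too thin for efficient NK transduction even with an enhancer. If only a tenth of the cells were modified, a 30% increase in their binding would shift the total by just 3%. You could dismiss an adaptor that really works, so equal binding would not justify your conclusion.

You can improve delivery without more vector. Medium thickened to 3 cP with methylcellulose gives roughly five to eight times the BaEV transduction of plain medium, with no detectable toxicity. It also does better than LentiBOOST, which you can omit because it adds nothing on top. The effect may reflect longer contact with the abundant BaEV receptors, and it weakens at higher viscosities.

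Find the dilution of a 3% stock of roughly 56 kDa methylcellulose that measures 3 cP at 37°C. Use that final concentration for both vectors, with 100,000 cells in 200 µL and 100 U/mL IL-2, and wash it out with warm medium after 24 hours. On day nine, measure the GFP-positive fraction and confirm that the adaptor is overexpressed. Interpret unchanged binding only if most cells are positive, and otherwise compare the green cells alone.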